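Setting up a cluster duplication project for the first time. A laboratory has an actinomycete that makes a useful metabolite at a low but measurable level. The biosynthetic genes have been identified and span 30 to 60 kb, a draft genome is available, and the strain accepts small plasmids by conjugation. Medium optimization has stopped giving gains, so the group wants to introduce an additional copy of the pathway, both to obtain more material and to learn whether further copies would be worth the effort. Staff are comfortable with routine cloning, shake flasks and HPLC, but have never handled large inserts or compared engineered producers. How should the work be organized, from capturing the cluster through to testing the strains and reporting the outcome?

I'd capture the cluster in an integrating BAC and test one extra copy first. Begin by confirming the cluster boundaries and attachment site with long-read sequencing, and check that the empty phiC31 vector integrates.

For a first large insert, outsource a BAC library and screen by PCR for both ends and the middle. Cas9-assisted cloning or yeast TAR can be cheaper if an experienced neighbor will help. Include the regulatory, export and resistance genes, handle the DNA with wide-bore tips, and sequence the final clone.

Meanwhile, delete the native cluster in a separate strain, which will receive the BAC as a single-copy control. A new chromosomal location alone may raise titer in some strains but not others, so check yours.

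Conjugate into both strains from ET12567/pUZ8002, checking marker compatibility and BAC integrity in the donor. Expect fewer colonies than usual, so scale up about tenfold. Purify three or four independent exconjugants of each, then verify junctions by PCR and copy number by sequencing depth, since internal PCRs also detect the native cluster.

Compare these with the parent and empty-vector clones in triplicate flasks from standardized seed cultures, on two occasions. Measure titer and biomass over time, and retest after five passages without selection. Report every clone, with fold changes and confidence intervals that treat clones as the replicates. Without the relocated control, say that any gain could reflect copy number, location or both.

A stable gain of around 50% or more over both empty-vector and relocated controls would justify another copy at a second site, such as phiBT1. If one relocated copy matches two copies, more are unlikely to help. If transcription rises without titer, look at precursor supply or self-resistance. If neither rises, try overexpressing a pathway activator. Allow six to eight months.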